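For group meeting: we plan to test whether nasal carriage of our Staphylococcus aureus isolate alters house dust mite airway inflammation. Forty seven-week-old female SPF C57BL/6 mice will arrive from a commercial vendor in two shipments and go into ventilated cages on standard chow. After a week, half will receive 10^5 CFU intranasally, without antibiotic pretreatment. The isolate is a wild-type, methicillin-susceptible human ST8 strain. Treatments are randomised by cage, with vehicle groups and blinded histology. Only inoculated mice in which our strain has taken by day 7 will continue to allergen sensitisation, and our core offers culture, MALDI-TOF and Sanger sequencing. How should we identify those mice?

The obvious route is to culture at day 7 and confirm colonies by MALDI-TOF, so we should ask what could end up on that plate. Leftover inoculum is a small worry, because mucociliary clearance and grooming should remove bacteria that have not established well within a week. Swallowed organisms can persist in the gut, however, so a positive pellet would not establish nasal carriage. Since the mice must stay alive and we want their airways undisturbed, we should gently swab the nares, accepting that we will miss some light carriers.

Other staphylococci will grow too, particularly as we are not giving antibiotics, but MALDI-TOF separates species such as S. xylosus from S. aureus well. What it cannot reliably tell us is where an S. aureus colony came from. SPF status often does not exclude this species, and vendor colonies can carry their own mouse-adapted strains, passed from mother to pup. Our isolate has no stated marker, and methicillin susceptibility gives us nothing to select on.

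That possibility matters to the whole comparison. A resident strain could keep ours out while making the mouse look successfully colonised, and our vehicle animals could be carriers as well. Randomising by cage would not correct those labels, and the two shipments might come from rooms with different flora. We don't know that these mice will be positive, but it is plausible enough that a species name cannot be our entry criterion. Sequencing the spa repeat region would usually distinguish residents from our isolate, using equipment the core already has.

So we will culture day 7 nasal swabs from both arms, confirm species by MALDI-TOF, and spa-type several colonies per positive mouse alongside our stock, counting only matches as takes. Our one precaution is to culture nares and faeces from both shipments during acclimatisation, replacing positive cages before randomisation. With a negative baseline and a matching spa type, we can be quite confident that the strain is ours.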